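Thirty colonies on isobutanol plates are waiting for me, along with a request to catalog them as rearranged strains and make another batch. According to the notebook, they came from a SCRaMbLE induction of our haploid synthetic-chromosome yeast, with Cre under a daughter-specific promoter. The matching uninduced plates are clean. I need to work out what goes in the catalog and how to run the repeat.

Clean controls don't tell me who survived induction. Mothers and Cre mutants can escape harmful recombination, so perhaps most of these are unrearranged. That expectation is weakly supported, so I'll enter "candidate" and measure. PCR spanning loxPsym sites gives me a positive share, p, and sequencing several negatives gives their rearranged share, q. My overall estimate is p + (1 − p)q. For the repeat, I want an inherited Ura+ to Leu+ switch triggered by Cre, selected on leucine-free isobutanol plates. That only enriches for rearrangements, so those colonies get genotyped too.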